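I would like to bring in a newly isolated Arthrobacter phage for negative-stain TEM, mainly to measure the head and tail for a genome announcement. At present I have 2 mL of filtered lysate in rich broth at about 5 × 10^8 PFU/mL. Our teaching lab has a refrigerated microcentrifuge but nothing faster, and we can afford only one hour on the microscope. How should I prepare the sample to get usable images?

I would concentrate and wash the phage in your microcentrifuge. Most tailed phages pellet adequately at around 20,000 × g, and you want roughly 10^10 PFU/mL with as little broth as possible.

1. Keep 0.5 mL as stock and divide the rest between two tubes. Spin at top speed for 60 minutes at 4 °C, or 90 minutes if you can only reach 16,000 × g. Point the hinges outward, because the pellets may be invisible.
2. Remove and save the supernatant, leaving about 20 µL. Gently add 1 mL of filtered buffer (10 mM Tris pH 7.5, 10 mM MgSO4, 68 mM NaCl, 1 mM CaCl2) and spin again. Avoid PBS, since phosphate precipitates uranyl stains.
3. Remove all but about 20 µL per tube, leave overnight at 4 °C, then mix gently and pool. Vortexing can break tails.
4. Titre before confirming your booking. A few times 10^9 PFU/mL is usually workable. If recovery is poor, titre the supernatant and spin it longer if the phage stayed there.
5. Put 5 µL on a freshly glow-discharged, carbon-coated grid for two minutes. Blot, wash on two drops of water, stain with 1 to 2% uranyl acetate for 30 to 60 seconds, blot and air dry. Ask the facility to handle this toxic, mildly radioactive stain.

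If the titre remains low, flood two or three nearly confluent plates with 5 mL of buffer each, leave for several hours, filter and repeat the spins. If pelleting damages the particles, exchange the buffer in a 100 kDa centrifugal filter instead.

Have three grids ready before your hour starts: neat, diluted fivefold, and neat with ten minutes of adsorption. Search at about 20,000× and photograph at 50,000 to 80,000×, aiming for 10 to 20 intact particles with full heads. Save calibrated originals and measure afterwards in ImageJ, tracing curved tails with the segmented line tool. Report head diameter and tail length as mean, standard deviation and number measured.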